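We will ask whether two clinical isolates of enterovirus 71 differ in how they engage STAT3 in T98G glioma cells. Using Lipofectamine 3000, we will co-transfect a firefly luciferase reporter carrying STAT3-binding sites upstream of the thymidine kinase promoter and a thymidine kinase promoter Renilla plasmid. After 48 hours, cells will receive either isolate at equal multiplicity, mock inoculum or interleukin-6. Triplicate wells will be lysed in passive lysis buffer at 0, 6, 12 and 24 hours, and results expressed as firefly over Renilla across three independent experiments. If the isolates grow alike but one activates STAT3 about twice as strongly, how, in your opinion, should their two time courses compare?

Active STAT3 binds the reporter's sites and raises firefly expression above the basal output of the thymidine kinase promoter. Renilla reports that same basal promoter in the same cells, so the ratio corrects for transfection efficiency, cell number and general expression.

Enterovirus 71 shuts down host translation and eventually kills cells, which could shift luciferase signals independently of STAT3. To create or hide a twofold difference, however, this would have to affect the two reporters unequally and do so differently for each isolate. Both reporters share a promoter and cap-dependent translation, and isolates growing alike from equal inputs should impose similar shutoff. Any drift from differing luciferase half-lives should therefore be largely shared.

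The curves should start together at mock level and separate as luciferase accumulates, probably by 6 to 12 hours, with interleukin-6 confirming responsiveness. Raw counts may fall in both by 24 hours. Expect broadly similar shapes, with the stronger isolate's ratio rising roughly twice as far above mock.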